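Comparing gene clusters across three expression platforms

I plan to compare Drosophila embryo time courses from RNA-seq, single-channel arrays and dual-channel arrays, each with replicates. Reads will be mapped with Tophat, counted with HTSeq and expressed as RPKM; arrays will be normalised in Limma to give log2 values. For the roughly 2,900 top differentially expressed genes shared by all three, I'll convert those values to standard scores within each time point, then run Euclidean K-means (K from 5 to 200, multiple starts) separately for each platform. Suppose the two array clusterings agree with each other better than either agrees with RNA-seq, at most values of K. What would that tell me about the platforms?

Let's follow one abundant transcript, say a ribosomal protein mRNA, from the embryo to the clustering. It is plentiful at every stage, while a regulator's transcript rises tenfold and falls again at a much lower level. On the arrays, both are logged, so that tenfold change becomes about 3.3 units wherever it starts. In RNA-seq they stay linear. The abundant transcript drifting from 5,000 to 6,000 RPKM moves over a hundred times further than the regulator going from 1 to 10.

Does standardising rescue us? Within each time point, we subtract one mean and divide by one standard deviation across all genes. That preserves the skew. The abundant transcripts set the standard deviation and land far out, while most genes are squeezed together just below zero. This would be minor if expression covered a narrow range, but even among 2,900 differentially expressed genes we expect several orders of magnitude.

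K-means then squares those distances. For RNA-seq, it will spend clusters on small groups of abundant genes and lump many others together, while the logged array values are partitioned more evenly. Multiple starts only optimise that same distorted objective, and the mismatch persists across K. We could get your result even if all three platforms measured the RNA perfectly.

We should also check what the dual-channel values represent. Ratios to a reference remove baseline abundance, whereas single-channel intensities retain it. That could weaken agreement between the arrays, but it would not remove the RNA-seq scale problem.

So the result would tell us little about the platforms, because the likeliest cause is comparing logged with unlogged data. We should use log2(RPKM + a small offset) or variance-stabilised counts, centre each gene across time on all platforms if temporal shape is our interest, and recluster. Only a gap that survives matched processing, and exceeds disagreement between replicates, would suggest a platform difference.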